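Anyone counting plates after one night could decide that a bacterial strain overproducing fatty acids is mostly dead. Yet its colonies may keep arriving for five days, probably because damaged cells take varying times to resume growth. The difficulty is general: a measurement stopped early mixes up how fast something happens with how much of it eventually will.

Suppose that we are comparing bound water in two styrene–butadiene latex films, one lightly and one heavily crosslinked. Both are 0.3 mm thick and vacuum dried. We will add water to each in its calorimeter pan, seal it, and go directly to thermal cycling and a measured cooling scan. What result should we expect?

The two films, like two strains, face one short deadline that they may approach at different speeds. Water that has yet to enter counts as free, much as a cell that has yet to grow counts as dead. Both totals may be low, and the slower film could seem to bind less whatever its real capacity.

Dried acrylic latex films need about a week in water before loading. Without it, expect no freezing bound peak and about 15–50% less total bound water, probably from insufficient penetration. For styrene–butadiene this is only a suspicion, so check it:

1. Weigh dry pieces and immerse them in excess deionized water for seven days.
2. Weigh companions daily. If there is no plateau, quote the soak time with every result.
3. Seal the soaked pieces, heat, cool and heat, and quantify the next cooling scan.
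4. Run freshly wetted pieces alongside. If they give less bound water or lack a peak, keep the soak for all further work.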